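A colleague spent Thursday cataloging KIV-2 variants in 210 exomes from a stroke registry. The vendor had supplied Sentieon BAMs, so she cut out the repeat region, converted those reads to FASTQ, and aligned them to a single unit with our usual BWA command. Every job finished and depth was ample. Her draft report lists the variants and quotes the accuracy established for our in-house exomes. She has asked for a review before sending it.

The quoted accuracy does not yet apply. The vendor's alignment chose which reads she extracted, so her BWA step can neither recover misplaced reads nor exclude those from neighboring kringles. Even supposedly equivalent pipelines can differ substantially here. She should group each entire BAM by read name, convert it to paired FASTQ, and remap to the whole genome with our validated aligner, version, options, and reference before extracting again. Evidence on this effect is limited, so she can first process a subset both ways, keeping her results only if the calls match.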